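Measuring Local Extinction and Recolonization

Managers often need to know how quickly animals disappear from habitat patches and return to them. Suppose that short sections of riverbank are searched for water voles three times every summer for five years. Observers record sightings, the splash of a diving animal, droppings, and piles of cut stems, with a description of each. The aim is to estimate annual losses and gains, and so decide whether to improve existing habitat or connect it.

Turnover estimates depend on classifying each year correctly. Old droppings judged fresh on an empty bank can create both a colonization and a subsequent extinction. Direct encounters also mislead, since a splash may be a rat. Pooling all records as true therefore tends to exaggerate turnover.

First grade individual observations. A clear view of a vole within the section is unambiguous, whereas a glimpse is ambiguous, although both are sightings. Treat other evidence as ambiguous unless its species, age, and location are certain.

Keep a binary record per visit for every sign and grade, detected with probability z·p + (1−z)·f, where z is that summer's occupancy state. Give each its own true rate p and false rate f, setting f = 0 for unambiguous records. Confirmed sections make the rates distinguishable.

Fit by MCMC, and within each posterior draw calculate the fraction of occupied sections lost and empty sections gained. Repeat with stricter grading and different priors before advising managers, especially where confirmations are few, because the model assumes that they are never wrong.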